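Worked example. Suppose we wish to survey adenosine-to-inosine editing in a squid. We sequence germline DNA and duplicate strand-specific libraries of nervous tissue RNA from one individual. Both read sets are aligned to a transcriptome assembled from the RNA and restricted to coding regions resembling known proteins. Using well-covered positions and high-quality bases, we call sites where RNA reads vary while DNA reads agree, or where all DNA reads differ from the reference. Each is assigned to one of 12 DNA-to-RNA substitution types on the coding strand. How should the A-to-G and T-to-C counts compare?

Inosine is read as guanosine, so editing appears as A-to-G on the coding strand, and our strand-specific libraries keep this distinct from T-to-C. Could the assembled reference create such an excess by itself? Its errors would have to favour that one direction. However, misaligned reads and collapsed paralogues produce all four transitions at broadly similar rates, and we take the direction from the animal's own DNA reads, even where the assembly has incorporated an edited G. T-to-C therefore estimates the background of errors and residual polymorphism. Squid nervous tissue edits its coding sequences extensively, adding to only one class. A-to-G should vastly outnumber T-to-C.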